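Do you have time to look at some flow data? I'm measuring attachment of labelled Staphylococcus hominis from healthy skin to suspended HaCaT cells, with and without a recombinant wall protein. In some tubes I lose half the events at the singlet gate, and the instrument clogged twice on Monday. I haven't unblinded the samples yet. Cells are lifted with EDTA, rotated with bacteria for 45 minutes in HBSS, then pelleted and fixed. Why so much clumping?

My best bet is that pelleting and fixing are cementing loose aggregates together. HaCaT cells clump readily, EDTA alone often leaves their junctions partly intact, and fixative added to a pellet makes that permanent. Resuspend completely in a small volume first, then add fixative while mixing gently, to 1 to 2% formaldehyde.

Check the HBSS too, because calcium lets cadherins re-engage during those 45 minutes. Try it without calcium and magnesium, with 0.5% BSA and no more than a million cells per ml, after confirming that bacterial binding survives the change. If the cells come off in clusters, use brief Accutase or TrypLE treatment, again checking binding. Stringy clumps suggest DNA from damaged cells, which calls for gentler lifting and DNase I at about 50 µg/ml with magnesium and calcium, washed out before the assay.

Since only some tubes are affected, the bacteria or wall protein could also be bridging cells. That would bias your result, because the singlet gate would discard the cells carrying the most bacteria.

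To separate these, run cells alone, with protein, with bacteria and with both, and look under the microscope after lifting, rotation and fixation. Include bacteria with and without protein to catch agglutination. Filtering through 40 µm mesh just before acquisition should prevent clogs, but won't remove the bias. If clumping persists, do the binding on monolayers and read it by imaging or plating.

Before unblinding, fix your gates and exclusion rules, record each tube's singlet fraction, and use the time plot to remove disturbed stretches around the clogs. Then see whether the losses follow treatment or processing order. If they follow treatment, report aggregation as an outcome and don't interpret lower singlet fluorescence as inhibition. For looking over the data, the most useful comparison is FSC-A against FSC-H for a good and a bad tube, with bacterial fluorescence inside and outside the gate.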